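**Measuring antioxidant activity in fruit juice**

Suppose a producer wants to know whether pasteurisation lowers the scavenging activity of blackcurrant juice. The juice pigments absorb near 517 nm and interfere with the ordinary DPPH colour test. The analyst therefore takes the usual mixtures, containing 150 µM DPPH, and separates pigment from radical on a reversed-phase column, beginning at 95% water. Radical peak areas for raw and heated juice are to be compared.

Such a peak records only the radical that survives both the juice and the chromatography. A water-rich gradient itself converts DPPH to its reduced form, DPPH-H. Expect losses equivalent to a few tenths of a millimolar, and sometimes 1 mM, which could make both juices appear to scavenge everything.

The concentration must therefore be chosen first. Inject methanolic DPPH alone from 0.5 to 3 mM in 0.5 mM steps, with the intended gradient and injection volume and no acid in the eluent. Divide the radical area at 517 nm by the area of the earlier DPPH-H peak at 330 nm. This ratio climbs with concentration while system losses dominate, then flattens. After excluding detector saturation, select a final concentration on the flat portion. About 2.5 mM is a reasonable first choice, although evidence across columns is lacking and each system needs its own curve.

Increase the juice dose to match, leaving a measurable radical peak, and calculate inhibition as 100 × (control area − sample area)/control area.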